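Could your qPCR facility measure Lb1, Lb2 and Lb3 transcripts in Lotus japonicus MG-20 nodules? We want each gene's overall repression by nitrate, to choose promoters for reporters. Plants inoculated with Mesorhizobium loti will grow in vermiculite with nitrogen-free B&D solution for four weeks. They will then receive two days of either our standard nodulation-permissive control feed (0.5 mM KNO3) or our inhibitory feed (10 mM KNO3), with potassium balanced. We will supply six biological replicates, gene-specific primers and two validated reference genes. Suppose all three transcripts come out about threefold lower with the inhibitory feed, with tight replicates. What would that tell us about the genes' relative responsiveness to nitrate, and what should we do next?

We should have little trouble with the measurement itself. Leghaemoglobin transcripts are abundant in four-week nodules, and six replicates with two validated references should resolve a threefold change comfortably. The genes are similar enough that cross-amplification could produce matching results, but gene-specific primers address that. Potassium is balanced, and although two days of high nitrate may begin a general decline in nodule function, that is a legitimate part of overall repression.

The denominator needs more thought. Our plants will have had no nitrate for four weeks, so the control group also receives a new nitrate stimulus. Calling 0.5 mM permissive tells us that nodules can form at that concentration. It does not tell us that transcription in mature nodules ignores it, and nitrate signalling can operate well below that level. Uptake and dilution in vermiculite might soften the exposure, but we cannot count on that.

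Would this change our choice of promoter? Suppose one gene is unaffected at 0.5 mM while another has already fallen threefold. If both drop a further threefold at 10 mM, their overall repression is threefold and ninefold, yet our comparison makes them look identical. Tight replicates would not reveal this, and we could discard the most responsive promoter. Sampling before treatment would confound nitrate with nodule age, so the baseline needs to be harvested alongside the other groups.

We would conclude only that the genes respond similarly between 0.5 and 10 mM. Unequal repression by the control feed is a real risk, though unproven. Let's run the qPCR with six additional replicates kept nitrate-free, potassium balanced and harvested at the same time, then choose promoters by each gene's repression relative to that group.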